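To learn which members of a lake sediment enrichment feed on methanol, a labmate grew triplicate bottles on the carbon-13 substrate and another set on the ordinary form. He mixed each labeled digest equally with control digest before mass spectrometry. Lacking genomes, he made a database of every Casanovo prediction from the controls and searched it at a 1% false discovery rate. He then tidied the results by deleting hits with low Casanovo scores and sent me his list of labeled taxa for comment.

A table like this comes from two rounds of fitting. Casanovo first proposes sequences to explain the spectra, and the search engine then picks a winner for each spectrum from those proposals. Where fragments are missing, one peptide can give rise to several proposals of equal mass. An incorrect one may come first and comfortably beat the decoys, carrying the label to another taxon or to no taxon at all.

His tidying therefore came too late. It deleted false winners without returning their spectra to the true peptides. Had those competitors been absent, he could have gained more correct labeled peptides than strict filtering would have cost.

His unlabeled controls and mixed digests are suitable, so only the computing needs redoing. He should pool the control predictions, discard all but those above 0.99, and search again with cleavage switched off and the same 1% rate, followed by MetaProSIP.

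Next he should run complete searches at neighboring cutoffs, such as 0.95 and 0.995, and look at which spectra switch sequence. The best cutoff gives the most labeled peptides seen in at least two samples and present in reference proteins of believable organisms. This check matters because the competition has been traced in very little data, and software, spectrum quality and diversity can shift the optimum.

To check errors, he should include tryptic peptides from an organism absent from the bottles. With E foreign identifications, T target identifications and a foreign-to-target database ratio r, the estimated false discovery proportion is E(1 + 1/r)/(T + E). Around 1% is attainable. Near misses go uncounted, so he should also watch the share with no reference match.

Finally, he should rebuild the taxon list by lowest common ancestor, counting leucine and isoleucine as one residue and demanding three replicated peptides per taxon. Unplaced labeled peptides and those from unexpected taxa need similarity searches. Scarce methanol users may still go unseen.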